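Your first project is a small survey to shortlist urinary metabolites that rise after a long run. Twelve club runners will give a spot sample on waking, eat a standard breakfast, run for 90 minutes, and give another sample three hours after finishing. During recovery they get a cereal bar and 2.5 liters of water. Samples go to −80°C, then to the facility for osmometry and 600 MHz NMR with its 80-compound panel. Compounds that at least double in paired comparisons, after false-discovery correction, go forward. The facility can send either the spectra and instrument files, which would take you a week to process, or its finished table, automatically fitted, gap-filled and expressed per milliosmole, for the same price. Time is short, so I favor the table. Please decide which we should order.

The table would save a week, and automatic fitting of a standard panel is usually adequate for a shortlist. Overlapping peaks and pH shifts can cause errors, but those alone would not justify reprocessing everything. Pairing handles stable differences between runners, and freezing is common to both samples. Breakfast, the cereal bar and time of day could produce real rises unrelated to running, but they affect both deliverables equally and cannot decide the order.

The samples also differ in water content. Waking urine is usually concentrated, whereas the second sample follows 2.5 liters of drinking. Sweat loss and fluid retention after exercise will offset some of that, but many recovery samples could still be much more dilute. Expressing results per milliosmole largely corrects for this, provided that the compound was actually measured.

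The difficulty is the gap filling. NMR is relatively insensitive, so dilution can push weaker compounds below the quantification limit, mainly in the recovery samples. If the facility inserts a fixed small concentration and then divides by osmolality, that placeholder is inflated in dilute urine. With assumed osmolalities of 800 on waking and 200 in recovery, the same placeholder in both samples becomes a fourfold rise for a compound detected in neither. A compound just measurable on waking and missing afterward could also appear to double.

Because the dilution would tend to run the same way across runners, such an artifact could pass both the paired test and the false-discovery correction. The filling rule is unstated, so this is a risk and not an established fault. However, it would mimic exactly the result being sought, and a finished table, as described, offers no reliable way to tell measured values from inserted ones.

Order the spectra and instrument files, including the osmolalities, and spend the week. During processing, keep values below the quantification limit marked as such, and shortlist a compound only when its rise rests on a quantifiable signal after the run. Confidence in this choice is fairly high, although the number of false hits the table would have contained is unknown.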